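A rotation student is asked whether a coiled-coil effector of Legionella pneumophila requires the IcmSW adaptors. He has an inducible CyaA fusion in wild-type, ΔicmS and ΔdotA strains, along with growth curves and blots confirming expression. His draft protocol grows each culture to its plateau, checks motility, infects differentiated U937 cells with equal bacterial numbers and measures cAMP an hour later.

**1. Why could this well-matched comparison mislead him?**

Without IcmS, the coupling protein DotL is destroyed by ClpAP at the onset of stationary phase. Only the adaptor mutant suffers this loss, which reduces export of independent effectors too. Low cAMP could therefore reflect a damaged apparatus.

**2. What should he change?**

He should harvest before DotL declines, locating that point with hourly DotL blots of equal cell amounts. He should then induce fresh, early exponential cultures with IPTG for roughly 2.5 hours and collect all strains in late exponential phase. Waiting for motility is unnecessary, because the apparatus is already active and induction provides the fusion.

**3. How will he know that the timing worked?**

He should run RalF and SdeA fusions alongside his own and calculate (ΔicmS cAMP − ΔdotA cAMP) / (wild-type cAMP − ΔdotA cAMP) for each. Independent RalF should give about one, and dependent SdeA much less. A reduced RalF ratio with equal expression calls for an earlier harvest.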